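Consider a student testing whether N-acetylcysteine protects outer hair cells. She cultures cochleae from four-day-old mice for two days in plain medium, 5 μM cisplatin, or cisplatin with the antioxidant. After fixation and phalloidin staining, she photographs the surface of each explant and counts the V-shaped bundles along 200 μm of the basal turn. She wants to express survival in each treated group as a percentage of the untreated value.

Her counts probably overstate survival. Cisplatin can decapitate hair cells, leaving bundles with nothing attached below, and an error of several percentage points is plausible. She should also label the cell bodies with an antibody to myosin VIIa, follow each bundle downward through individual optical sections, and accept only those joined to a body. With all three groups scored this way, percent intact survival is 100 times the mean treated count divided by the mean untreated count. Had she used gentamicin, which rarely decapitates cells under these conditions, bundles would have sufficed.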